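A psychologist would naturally assume that averaging a whole block of trials best measures how much an unfamiliar sequence slows someone's button presses. But people start adapting almost at once, so their later, quicker responses probably mask part of the early stumble.

A botanist might equally trust a count of all side roots. Yet after a seedling is transferred to the herbicide fluridone, old root branches more and new root branches less, and the total may barely budge. Both have let contrary trends share one number.

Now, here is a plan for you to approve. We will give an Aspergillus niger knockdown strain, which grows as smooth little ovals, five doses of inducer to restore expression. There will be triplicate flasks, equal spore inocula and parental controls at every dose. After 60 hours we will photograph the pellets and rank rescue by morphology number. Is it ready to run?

Ask what shares a number here, and could therefore cancel. This time we must split a formula, where they split a block or a root. Morphology number is about solidity over aspect ratio, to the power 1.5. Let rescue cut aspect ratio by a tenth, and let scattered patches of restored hyphae cut solidity by a tenth. The score is unchanged, and you call an effective dose useless.

So keep the cultures and change the analysis. Because real rescue can leave morphology number flat, rank on how near diameter, aspect ratio and pelleted percentage each come to the parent. And when solidity seems to worsen, go to the microscope first. You may be looking at healthy growth.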